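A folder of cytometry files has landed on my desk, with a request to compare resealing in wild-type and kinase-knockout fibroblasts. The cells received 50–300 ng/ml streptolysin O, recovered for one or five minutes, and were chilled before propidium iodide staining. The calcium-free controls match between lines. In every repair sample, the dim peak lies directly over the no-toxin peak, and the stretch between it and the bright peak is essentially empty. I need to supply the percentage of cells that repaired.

A valley gate misleads when partly sealed cells shift the dim peak or collect between the peaks. That would call for gating at the no-toxin peak's upper edge. Labs differ in whether they see this, so it is worth checking each overlay. Here the dim peaks match the controls and the gap is empty, even after one minute at the highest dose. Repair is behaving as all-or-none. I will gate in the valley as usual, correct for background death, and compare the percentages below the gate at each dose and time.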